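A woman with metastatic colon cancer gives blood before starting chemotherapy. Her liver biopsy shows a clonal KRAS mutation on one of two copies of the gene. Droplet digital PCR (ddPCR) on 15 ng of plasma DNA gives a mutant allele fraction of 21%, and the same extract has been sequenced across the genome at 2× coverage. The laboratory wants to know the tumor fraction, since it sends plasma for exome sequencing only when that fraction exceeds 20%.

Converting a mutation measurement into a tumor fraction needs special care when the mutation is scarce or undetected. A negative result describes one locus and sets no ceiling on tumor DNA across the genome. Copy number estimates from ichorCNA can also level off near 5% in some datasets, so small values must be judged against healthy and known low-burden plasma.

Here the allele fraction is 21%. The assay has plainly found its target, and the implied burden lies far above any such plateau. The ordinary calculation applies.

First, confirm that the ddPCR controls passed and that positive and negative droplets separate cleanly. At about 300 genome copies per nanogram, the reaction held some 4,500 copies, of which roughly 950 were mutant. Sampling error is therefore small.

Second, convert the allele fraction. Tumor and normal cells each contribute two copies of this locus, and one of the tumor's copies is mutant. The tumor fraction is thus about 2 × 0.21 = 0.42. Amplification or allele loss would change the multiplier, but the biopsy shows neither.

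Third, count the sequencing reads in 1 Mb bins and run ichorCNA with GC and mappability correction, the usual normal panel and standard starting values.

Fourth, inspect the fit. The called gains and losses should follow visible shifts in read depth. If the estimate differs greatly from 42%, examine the alternative ploidy solutions and check that the tumor has enough copy number changes to support a fit.

Finally, report a tumor fraction of roughly 40% by ddPCR, with the sequencing estimate beside it, and send the sample for exome sequencing. It has about twice the required tumor content, and calibrating the bottom of the scale would not alter that decision.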